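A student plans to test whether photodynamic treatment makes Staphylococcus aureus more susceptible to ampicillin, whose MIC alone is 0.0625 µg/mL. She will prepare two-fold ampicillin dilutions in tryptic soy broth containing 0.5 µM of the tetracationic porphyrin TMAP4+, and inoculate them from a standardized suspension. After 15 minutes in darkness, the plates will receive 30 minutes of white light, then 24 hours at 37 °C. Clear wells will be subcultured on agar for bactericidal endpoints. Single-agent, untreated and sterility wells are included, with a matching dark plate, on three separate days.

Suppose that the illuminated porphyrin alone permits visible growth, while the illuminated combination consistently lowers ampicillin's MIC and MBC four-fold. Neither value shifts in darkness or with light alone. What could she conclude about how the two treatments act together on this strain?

It helps to follow the two compounds and then the cells through to the endpoint. Ampicillin at its usual MIC is about 0.18 µM, and at the shifted MIC about 0.045 µM, against 0.5 µM porphyrin. Could the anionic drug bind or quench the cationic porphyrin? Even complete one-to-one binding at the new endpoint would occupy only about a tenth of the porphyrin, and weak ion pairing in salty broth will achieve far less. Broth components also vastly outnumber ampicillin as quenchers. Binding, quenching or photo-oxidation of the drug would tend to weaken the combination anyway, so they are poor explanations for a four-fold gain.

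The cells are harder to account for. Visible growth with illuminated porphyrin shows only that some survived, since even a small remnant can cloud a well in 24 hours. Ampicillin may therefore face a smaller, injured population. Such a low MIC suggests a strain without effective penicillinase, so reduced numbers alone are unlikely to shift it two dilutions. The MBC is more exposed, because it is scored as a 99.9% loss from the original inoculum. If light and porphyrin remove one log, ampicillin need only remove two more. Plating immediately after illumination would measure that contribution.

Finally, the endpoint becomes a claim about interaction. Ampicillin's fractional inhibitory concentration is 0.25, so reaching the usual synergy threshold of 0.5 requires that 0.5 µM be no more than a quarter of the porphyrin's own illuminated MIC. If that MIC were 1 µM, the index would be 0.75.

She can conclude that photodynamic treatment enhances ampicillin's effect on this strain, with inhibition and killing reached at a quarter of the concentration, and that this requires both porphyrin and light. To say whether the enhancement is formally synergistic or additive, she should measure the illuminated porphyrin's MIC, ideally within a checkerboard.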